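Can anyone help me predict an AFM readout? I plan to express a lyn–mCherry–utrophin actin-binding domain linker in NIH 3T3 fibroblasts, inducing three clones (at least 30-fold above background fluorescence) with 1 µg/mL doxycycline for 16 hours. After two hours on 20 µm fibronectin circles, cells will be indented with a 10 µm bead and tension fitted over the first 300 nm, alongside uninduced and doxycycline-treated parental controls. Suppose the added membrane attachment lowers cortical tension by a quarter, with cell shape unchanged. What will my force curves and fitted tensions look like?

The liquid-droplet model was developed for rounded cells, and it assumes a smooth, tensed cortex around a soft interior. A spread fibroblast, with stress fibres and a nucleus just under its surface, would violate that. However, two hours on a 20 µm circle should leave a dome, and 300 nm is only a few percent of its height. Bulk elasticity and viscosity may dilute the difference slightly, but would have to supply much of the force to hide it.

The utrophin domain could also stabilise actin independently of membrane attachment. That is plausible at high expression, and an expression-matched construct lacking lyn would test it. It concerns the cause of the decrease, however, and does not alter how the supposed decrease reads out.

The curves should show a flat baseline followed by an approximately linear rise, with induced cells having about 75% of the control slope. Because shape is unchanged, the geometric factor cancels and fitted tension should also fall by about a quarter. As a rough illustration, 160 pN/µm would become 120 pN/µm, with forces of a few hundred piconewtons at 300 nm. Individual cells will overlap between groups, while uninduced and doxycycline-treated parental cells should both remain near their baseline tensions.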